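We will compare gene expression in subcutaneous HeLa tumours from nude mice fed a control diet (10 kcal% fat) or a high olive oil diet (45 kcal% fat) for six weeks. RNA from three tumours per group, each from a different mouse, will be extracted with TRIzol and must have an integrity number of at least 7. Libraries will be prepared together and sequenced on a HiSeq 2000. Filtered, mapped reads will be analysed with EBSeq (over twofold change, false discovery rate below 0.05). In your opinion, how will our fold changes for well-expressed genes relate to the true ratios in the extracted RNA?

Your fold changes for well-expressed genes should closely match the true ratios in the extracted RNA, in both direction and size.

Library preparation and mapping do favour some transcripts because of their length, GC content or sequence. However, each gene is compared with itself across samples, so these biases largely cancel. To create a false twofold change, they would have to differ substantially between diet groups, which is unlikely with intact RNA and libraries prepared together. Normalisation handles differences in sequencing depth, and counting noise is only about 3% at 1,000 reads. The remaining technical error should be small beside your twofold threshold, so you can take the measured ratios as faithful to these six RNA samples.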